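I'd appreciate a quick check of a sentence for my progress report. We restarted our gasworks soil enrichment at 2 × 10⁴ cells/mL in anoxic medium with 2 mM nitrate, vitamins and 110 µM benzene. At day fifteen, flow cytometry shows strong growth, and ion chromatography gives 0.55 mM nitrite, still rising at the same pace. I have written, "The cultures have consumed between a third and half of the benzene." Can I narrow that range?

The true figure may well be zero. Write, "The cultures are growing and reducing nitrate; benzene has not been measured, and probably little or none has been consumed."

Your range assumes 10–15 nitrite per benzene. However, freshly diluted communities can make around half a millimolar from other donors first. Benzene use tends to coincide with a slowdown, which you have not seen.

Here is what I would do.

1. Run benzene by GC now and weekly in all replicates, grouping them by extent of degradation.
2. Add uninoculated, benzene-free and vitamin-free bottles. Evidence that vitamins feed the early growth is circumstantial, and the background will depend on your medium.
3. Graph nitrite against nitrate used, and confirm that benzene declines where the slope drops below one.
4. Assuming denitrification, total the electrons as 2 × nitrite formed + 5 × (nitrate used − nitrite formed). The excess over benzene-free bottles should approach 30 per benzene lost, with some diverted to biomass.

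Quote a percentage once the GC supplies it.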